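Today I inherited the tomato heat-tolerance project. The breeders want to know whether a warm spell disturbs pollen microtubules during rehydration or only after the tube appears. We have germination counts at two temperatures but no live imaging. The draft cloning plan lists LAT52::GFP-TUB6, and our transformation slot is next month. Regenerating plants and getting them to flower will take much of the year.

The question hinges on seeing inside ungerminated grains. In Arabidopsis, tubulin fusions mostly give haze at that stage, even native-promoter pollen isoforms in their respective mutants, and EB1 fusions also disappoint. If tomato behaves similarly, healthy and heat-damaged grains could look identical.

My lead candidate will therefore be LAT52::mCherry-MBD, with the fluorophore ahead of the MAP4 microtubule-binding domain. At moderate levels it reveals arrays in Arabidopsis grains and tubes without harming germination, growth or fertility. I'll trace the clone first, because descriptions disagree on plant versus mammalian origin.

I can't assume it transfers. The evidence is narrow, other groups' results are mixed, and markers behave differently across species. I'll keep the tubulin construct alongside it and judge both against anti-β-tubulin staining of untransformed tomato grains and tubes at each temperature.

I'll retain modest expressers with filaments at both stages and no added bundling, obtain homozygotes, and check pollen performance and seed set. For a depolymerisation control, I'll start with 1.5 μM oryzalin for 15 minutes. Only then will I interpret the heat movies.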